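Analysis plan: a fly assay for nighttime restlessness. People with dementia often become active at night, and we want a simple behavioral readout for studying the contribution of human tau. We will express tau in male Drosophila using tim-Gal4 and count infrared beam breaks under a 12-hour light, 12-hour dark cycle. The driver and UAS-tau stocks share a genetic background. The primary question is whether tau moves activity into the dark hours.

Conventionally, tau flies would be tested against driver-only and UAS-only flies, which confounds tau with the burden of producing protein. Under tim-Gal4, unrelated proteins can also alter day/night balance, even when period and rhythm strength are unchanged.

We will therefore record matched tim-Gal4-driven β-galactosidase and luciferase groups concurrently, with all parental controls. Each fly's mean day and night counts will give (D − N)/(D + N), analyzed by ANOVA with Tukey's test. A tau-specific effect requires consistent differences from both unrelated proteins and the parents. If those proteins reproduce the shift, we will report no evidence of specificity.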